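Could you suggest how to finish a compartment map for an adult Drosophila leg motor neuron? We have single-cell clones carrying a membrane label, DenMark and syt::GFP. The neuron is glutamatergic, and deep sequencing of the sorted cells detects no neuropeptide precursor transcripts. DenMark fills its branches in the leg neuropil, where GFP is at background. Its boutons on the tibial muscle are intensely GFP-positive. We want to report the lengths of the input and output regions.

Go ahead with the standard assignment. A GFP-negative arbor needs more scrutiny when a neuron makes peptide, because syt::GFP may then follow dense-core vesicles and leave clear-vesicle outputs unmarked. Your neuron expresses no peptide precursors, so it has no peptide pool to skew the pattern. Score the neuropil branches as input and the muscle boutons as output. Trace each compartment in the membrane channel, use consistent thresholds for the two polarity markers, and report the lengths per cell, leaving out the connecting axon.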